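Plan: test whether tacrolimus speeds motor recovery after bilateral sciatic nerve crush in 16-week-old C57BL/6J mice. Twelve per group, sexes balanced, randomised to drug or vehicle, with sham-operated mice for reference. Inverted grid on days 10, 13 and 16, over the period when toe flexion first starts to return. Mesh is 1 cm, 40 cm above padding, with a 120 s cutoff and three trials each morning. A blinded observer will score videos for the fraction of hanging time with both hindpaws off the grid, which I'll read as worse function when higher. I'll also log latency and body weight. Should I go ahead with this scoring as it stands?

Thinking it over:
My first question is whether hindpaw position can report toe flexion at all. A 25 g mouse weighs about a quarter of a newton, which its forepaws can support for a while, so even an injured animal should give me something to score. Keeping the hindquarters up takes perhaps a twentieth of a newton per hindpaw. Denervated toes cannot grip, while modest reinnervation could plausibly supply that much. The score should therefore fall early in recovery, which is the stage I want.

Could a mouse cheat? Hip flexion and knee extension survive the crush, and a hindpaw is narrow enough to pass through a 1 cm opening, so it might hook an ankle over a wire. But a limp foot holds poorly while the animal moves, and gravity works against contact. Occasional hooking would shrink the difference between blinded, randomised groups, and I see little reason for it to reverse the direction. Because both sides are crushed, there is no healthy hindleg to conceal the deficit.

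Timing also looks reasonable. Axons advancing roughly 3 mm a day, with 20 to 30 mm to cover and a few days for initial delay and junction formation, should restore foot function around the end of the second week. A drug that speeds growth by a fifth would gain a day or two. With recovery unfolding over about a week, my three sessions should catch that lead, though I could miss a much smaller one.

That leaves the denominator. Tacrolimus could reduce weight gain and let lighter mice hang longer, and very brief hangs give noisy fractions. Still, a gram or two is under a tenth of the load and will not make paralysed toes close. Three trials reduce the noise, and the weights and latencies I already log will show any substantial imbalance.

I am fairly confident that a higher fraction means worse function over this window, and I will go ahead with the scoring as written.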